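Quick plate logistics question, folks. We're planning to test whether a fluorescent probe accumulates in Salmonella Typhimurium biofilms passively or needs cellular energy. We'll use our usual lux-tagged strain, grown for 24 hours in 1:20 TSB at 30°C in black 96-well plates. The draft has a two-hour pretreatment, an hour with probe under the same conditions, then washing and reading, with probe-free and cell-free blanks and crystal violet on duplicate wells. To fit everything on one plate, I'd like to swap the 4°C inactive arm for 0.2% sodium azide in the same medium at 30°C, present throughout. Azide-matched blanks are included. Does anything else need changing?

The swap depends on azide leaving these cells without usable energy. At 0.2%, or about 30 mM, it should inhibit growth and impair respiration, but Salmonella has a relatively azide-tolerant bd oxidase and can also make ATP by fermentation. Standard TSB diluted twentyfold still supplies about 0.7 mM glucose when fresh, along with peptides. Keeping the cells in that medium gives them fuel during the very period when they are meant to be inactive.

If probe accumulation were unchanged, I therefore could not distinguish passive uptake from transport running on the remaining energy. Two hours of pretreatment might exhaust the glucose, but adding probe in fresh medium would replenish it. Azide-matched blanks cover optical effects, probe-free wells cover background from the cells, and crystal violet covers biomass loss. None of them shows that metabolism has stopped.

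Removing the fuel would make azide much more convincing and still fit on one plate. Both arms would need the same base buffer so that pH and salts do not alter probe binding. A buffer change risks some detachment, but the duplicate crystal violet wells already account for that.

The lux tag is useful here, assuming it is the full operon, because light production needs ATP and reducing power. Darkness would not prove that every ion gradient had collapsed, but substantial remaining light would show that the inactive arm is still energised. Reading it takes minutes and no additional wells.

So I would use the single plate, with two changes. First, rinse the biofilms and run both pretreatment and probe incubation in carbon-free buffer, adding azide for the inactive arm and glucose for the active arm. Second, read luminescence just before adding probe. If the azide wells are near background while the fed wells stay bright, carry on and treat them as energy-depleted. If they still glow appreciably, do not use them to call uptake passive, and restore the 4°C arm on a second plate.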